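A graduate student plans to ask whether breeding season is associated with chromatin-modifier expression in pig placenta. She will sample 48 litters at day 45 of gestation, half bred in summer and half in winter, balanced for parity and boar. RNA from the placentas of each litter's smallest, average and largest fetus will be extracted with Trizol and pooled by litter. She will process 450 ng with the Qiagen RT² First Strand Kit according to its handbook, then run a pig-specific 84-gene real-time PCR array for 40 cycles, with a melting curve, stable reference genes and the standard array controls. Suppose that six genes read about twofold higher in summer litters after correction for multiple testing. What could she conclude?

The array's fluorescence responds to double-stranded DNA amplified by each primer pair, so a twofold difference means that the target crosses threshold about one cycle earlier relative to the reference genes. That template should be cDNA, but Trizol extracts can carry genomic DNA, which may yield the same product with the same melting curve. If expression did not differ by season, could this contamination produce the six hits?

To double a signal, genomic DNA would have to supply about as much template as the transcript does, and do so preferentially in summer samples. The RT² First Strand Kit includes a genomic DNA elimination step before reverse transcription, 450 ng is within its working range, and the standard array controls include a well that detects residual genomic DNA. With that control passing and the six genes amplifying well ahead of it, this explanation fails. Phenol or salt carryover could instead suppress signals, but broad inhibition largely cancels on normalization and would show in the reverse transcription and positive PCR controls.

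The sample itself also matters, since bulk placenta mixes trophoblast, stroma and blood vessels. A shift in their proportions could change a transcript's abundance without changing its level in any one cell type. A twofold effect would require a substantial shift, and a fixed gestational age and the same three-fetus pooling rule limit accidental differences. A real seasonal shift in composition would affect the mechanism while leaving the tissue-level association intact. With no seasonal difference at all, ratios should scatter around one, with few or none surviving correction.

She could therefore conclude that summer breeding is associated with roughly twofold higher relative abundance of these six transcripts in day-45 placenta in this population, with the litter as the unit of comparison. The result does not establish heat as the cause, or show that protein levels or chromatin marks have changed.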